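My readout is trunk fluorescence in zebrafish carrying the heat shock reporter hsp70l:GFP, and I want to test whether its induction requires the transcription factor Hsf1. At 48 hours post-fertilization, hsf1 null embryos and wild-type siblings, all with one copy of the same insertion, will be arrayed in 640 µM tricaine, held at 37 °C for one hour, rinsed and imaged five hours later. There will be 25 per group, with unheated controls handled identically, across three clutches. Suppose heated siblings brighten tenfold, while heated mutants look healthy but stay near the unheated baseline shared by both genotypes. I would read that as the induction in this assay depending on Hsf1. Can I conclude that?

So what does a bright trunk actually tell us? The promoter fired, the message was translated, and GFP folded and matured. A dark mutant could have failed at any of those steps, or never had a fair chance to respond.

Could the mutants simply have less reporter? Everyone carries one copy of the same insertion, and chance silencing would hardly track the hsf1 genotype among siblings across three clutches. The shared unheated baseline also means the difference in fold change isn't coming from different starting points.

Then I wonder about the tricaine, since it's present during heating. But 640 µM is about 170 mg per litre, an ordinary anaesthetic dose. If it or the arraying switched on the reporter, the unheated controls would brighten too, and if it blocked the response, the heated siblings wouldn't rise tenfold. Those siblings also show that the heat arrived and that five hours is long enough to see GFP.

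The harder possibility is that mutants transcribe the reporter normally but are too damaged by heat to make fluorescent protein. Losing Hsf1 could well slow the recovery of translation or folding. To erase nearly all of a tenfold rise, though, that failure would have to be almost complete and persist through five hours of recovery, in embryos that look healthy. That's a strained explanation beside the direct one, given that this promoter carries the heat shock elements Hsf1 binds. And even then, the fluorescence response would depend on Hsf1. You'd need to separate those routes to claim direct action at the promoter, but your claim stops short of that.

Could some induction be there and go unseen? A small response might hide in trunk autofluorescence, and a later one, or one in another tissue, would be missed. None of those would account for the large trunk signal you're asking about, which disappears when Hsf1 does.

So yes, with that result you can conclude that induction in this assay depends on Hsf1. I'd run it as planned.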